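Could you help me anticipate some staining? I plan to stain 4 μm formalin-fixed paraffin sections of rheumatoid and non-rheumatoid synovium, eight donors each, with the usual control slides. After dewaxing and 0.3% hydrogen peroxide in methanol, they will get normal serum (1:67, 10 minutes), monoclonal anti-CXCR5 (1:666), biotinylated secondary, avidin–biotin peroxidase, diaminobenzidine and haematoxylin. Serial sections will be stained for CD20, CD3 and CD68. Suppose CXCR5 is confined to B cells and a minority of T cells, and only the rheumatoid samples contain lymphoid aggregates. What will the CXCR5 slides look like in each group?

Diaminobenzidine marks wherever active peroxidase ends up, so brown colour reports CXCR5 only if the antibody has directed the enzyme there. The useful comparison is with what these sections would show if they contained no CXCR5.

Reagents could stick to cells lacking the target. Rheumatoid synovium is rich in Fc receptor-bearing macrophages and rheumatoid factor-producing plasma cells, and its mast cells can bind avidin. To change the picture, this binding would have to rival specific membrane staining across many cells. That is unlikely, because fixation and paraffin processing largely destroy Fc binding, the serum blocks remaining sites, and the monoclonal is well diluted. Any residue should be a faint haze or scattered granular cells, also present on the negative controls and not following the CD20 pattern.

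The tissue could also supply its own colour. Peroxide in methanol should suppress most red cell and granulocyte peroxidase, while haemosiderin appears as coarse golden granules in macrophages, even without primary antibody. Without CXCR5, the aggregates would therefore remain blue.

Conversely, fixation could hide the epitope, and no retrieval step is listed. Whether one is needed depends on the clone, but a positive control such as tonsil would reveal this directly through unstained follicles.

With that control working, the rheumatoid slides should show brown, mainly membranous staining concentrated in the lymphoid aggregates, closely matching the CD20-rich areas on serial sections. A minority of cells in the CD3-rich areas and occasional dispersed lymphocytes should also stain. The lining, CD68-positive macrophages, fibroblasts and vessels should be essentially negative. The non-rheumatoid slides should be almost entirely blue, with at most a few isolated positive lymphocytes. The contrast will reflect the number of CXCR5-bearing cells present and need not imply more receptor per cell.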